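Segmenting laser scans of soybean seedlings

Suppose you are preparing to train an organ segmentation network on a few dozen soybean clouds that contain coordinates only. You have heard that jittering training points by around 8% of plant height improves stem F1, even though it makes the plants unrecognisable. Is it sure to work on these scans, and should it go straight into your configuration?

No, it is not sure to work. In PointNet++ trained on small sets of young tomatoes with rich colour and normals, jitter of 4-11% of height raises stem and leaf stalk F1 by about 0.15 over no augmentation, while light jitter does almost nothing. One possible reason is a shift towards other features, which these scans lack. For soybean, enter it as a candidate.

1. Keep your normal resampling and early stopping, because the question is what jitter adds to them.
2. Centre the clouds and scale them to unit height, so that σ is a fraction of plant size.
3. Train with independent Gaussian coordinate noise at σ = 0, 0.01 and 0.08. Include the last however bad it looks, since appearance is an unsafe guide.
4. Repeat over several seeds and compare validation stem F1, so that you can tell a gain from chance.
5. When 0.08 leads by more than the spread between seeds, tune around it and confirm on untouched plants. Otherwise, run 0.02-0.04 and retain light jitter unless one of those clears the same margin.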